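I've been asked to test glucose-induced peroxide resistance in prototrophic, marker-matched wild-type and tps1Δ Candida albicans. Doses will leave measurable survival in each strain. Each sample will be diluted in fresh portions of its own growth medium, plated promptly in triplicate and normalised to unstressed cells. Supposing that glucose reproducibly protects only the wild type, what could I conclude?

Live cells get handled just before scoring here, which is where preparation can masquerade as phenotype. This mutant can die on dilution in PBS, apparently from hypoosmotic shock, and unequal losses then skew normalised survival. But such a shock needs a move into a different, weaker solution. My cells stay in the medium they grew in, so that move never happens.

I can read the counts in the ordinary way. I'll calculate stressed over unstressed counts, then compare glucose with no glucose at one dose within each strain. Protection in the wild type alone would support a requirement for TPS1 in this response, under these conditions.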